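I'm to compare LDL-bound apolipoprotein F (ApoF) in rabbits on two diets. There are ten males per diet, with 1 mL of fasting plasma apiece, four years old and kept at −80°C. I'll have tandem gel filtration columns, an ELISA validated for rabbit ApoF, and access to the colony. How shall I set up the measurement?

Antibody recognition is the obvious worry, but this ELISA is validated for rabbit. I'm more struck by the gap between collection and analysis, since unstabilised material keeps changing and its original form gets undercounted. Thawed, unfixed brain does this during weeks in a warm staining bath, digesting itself so that few neurons show.

My vulnerable structure is the pairing of ApoF with LDL. If it has come apart, both diets will read low and I could miss a real effect. In human plasma at −80°C, ApoF gradually moves from LDL to a peak near 96 kDa, while its 470 kDa HDL-associated pool appears stable. The original amount is therefore estimated as the LDL peak plus the 96 kDa peak.

For rabbits, that's only a suspicion. I'll first run fresh and archived plasma from animals on the same diet, assaying every fraction from before LDL until past albumin. If the shift occurs, only the old plasma should show a late extra peak, roughly balancing a deficit on LDL, with other pools unchanged. In that case I'll add it to the LDL peak and label the sum a reconstruction.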